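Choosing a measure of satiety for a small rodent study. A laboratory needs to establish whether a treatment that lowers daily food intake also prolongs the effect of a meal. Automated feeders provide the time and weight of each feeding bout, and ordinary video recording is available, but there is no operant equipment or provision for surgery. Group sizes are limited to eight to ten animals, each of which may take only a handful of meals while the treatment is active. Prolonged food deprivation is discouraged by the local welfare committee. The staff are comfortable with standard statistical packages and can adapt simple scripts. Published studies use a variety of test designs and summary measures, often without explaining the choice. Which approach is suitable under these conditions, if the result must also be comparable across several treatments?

Two approaches suit these conditions: timing the next spontaneous meal after a fixed test meal, or comparing free-feeding pauses at matched gut fullness. The first, in a crossover against vehicle, is more direct. Fixing the meal makes treatments comparable even when they alter meal size differently, and it needs only one interval per session.

1. Habituate the animals for about a week to sham dosing and a small meal at dark onset, after two or three hours without food. About 2 g suits rats and 0.3 g suits mice, reduced until all finish within 15 minutes.
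2. Dose so that the treatment is active during the following pause. Fast-acting treatments can be given just after the meal, which prevents leftovers.
3. Restore chow and record latency from the end of the test meal. Use one meal definition throughout, such as at least 0.3 g for rats, with bouts under ten minutes apart merged.
4. Test each condition two or three times in counterbalanced order, allowing intake to return to baseline between doses. Long-acting treatments need parallel groups with baseline sessions.
5. Analyse log latency with treatment and session as fixed effects and animal as a random effect. If some animals never resume eating, use a log-normal survival model so that those observations are retained.
6. Report each treatment as a fold change in latency against concurrent vehicle, with a confidence interval, ideally at doses producing similar reductions in daily intake.

Free feeding avoids deprivation and unfinished test meals, but earlier food must be counted. Starting from zero after a long pause, add each meal's grams to fullness x, reducing it over each gap to max(0, √x − k × gap/2)². Use one k, whichever best predicts held-out control intervals, and repeat at 0.5 and 1.5 times that. Fit `interval ~ fullness * treatment + (1 | animal)` using end-of-meal fullness, separately for light and dark. This pools the few meals per animal and allows comparison where fullness overlaps. It works best in light-phase rats and is less certain in mice, so check the fit in controls. The familiar satiety ratio, interval divided by meal size, is best avoided because it rises when meals shrink, even without any added satiety.

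Slower gastric emptying can lengthen pauses in either design. Sedation and nausea also delay eating, so score the video for the normal sequence of feeding, grooming and rest. Kaolin intake is a useful additional check in rats.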